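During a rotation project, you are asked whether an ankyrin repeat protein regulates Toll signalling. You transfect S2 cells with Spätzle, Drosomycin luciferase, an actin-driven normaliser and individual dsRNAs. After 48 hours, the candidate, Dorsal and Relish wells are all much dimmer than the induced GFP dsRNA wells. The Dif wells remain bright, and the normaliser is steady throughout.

**1. Does the Relish result point to Imd signalling or a contaminated culture?**

By itself, it shows neither. Although the textbook assigns Relish to Imd, this promoter needs Relish together with Dorsal in Spätzle-stimulated S2 cells. Dif and the upstream Imd components PGRP-LC, Imd, Tab2 and Kenny are largely dispensable. Relish is consequently unsuitable as a negative control.

**2. Which controls would identify the pathway?**

Silence MyD88 and, separately, Kenny. Divide each reporter-to-normaliser ratio by the induced GFP ratio and multiply by 100. A Toll response should fall towards the uninduced value without MyD88 and stay high without Kenny. That outcome would support a role for your candidate in Toll output.

**3. What should you verify before believing this?**

Show that Kenny dsRNA suppresses an Attacin A reporter after four hours with heat-killed E. coli. If it also reduces the Spätzle response, look for unintended Imd stimulation. Other groups have had mixed results, so run the whole knockdown panel in your cells, and repeat it whenever the stock, promoter or stimulus changes.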